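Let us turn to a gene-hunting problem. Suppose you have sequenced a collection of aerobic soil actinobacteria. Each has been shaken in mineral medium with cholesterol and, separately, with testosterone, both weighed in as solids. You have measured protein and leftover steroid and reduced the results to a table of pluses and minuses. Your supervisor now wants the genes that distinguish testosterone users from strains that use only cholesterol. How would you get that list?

You would begin by checking the minuses, because your comparison will treat each one as a missing ability. Some may only mean that solid steroid did not suit that strain. Put a capable strain in the negative group, and you may discard the very genes you want.

Now, you may object that these strains grew on cholesterol, and testosterone is more soluble. Neither fact settles the matter. A bacterium can manage cholesterol unaided and still need a carrier for testosterone. We do not know the mechanism.

So give every strain and steroid three chances: no carrier, methyl-β-cyclodextrin and tyloxapol. You have done the first, so take each minus through both of the others. One carrier cannot stand in for the other. Start around 0.5–1 mM steroid, with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, having checked tolerance on a substrate the strain likes.

Each condition needs an inoculated flask without steroid and a steroid flask without cells. Subtract the protein in the first from that in your test culture, and you have net growth. Divide the steroid in your culture by that in the second, subtract the ratio from one, and you have the fraction removed. Extract the whole culture, and look for metabolites.

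Still negative? Add an organic substrate the strain grows on and run all three conditions again, since some removal happens only with extra food. Include strains that lack the expected gene cluster, because predictions can miss real abilities.

Then rebuild your table with the conditions written in. Separate growth on steroid alone, complete removal without demonstrated growth, and conversion to accumulating metabolites. Sole-carbon use requires net growth and removal together, without extra substrate, reproducibly in at least one condition. A minus means not detected under the conditions tried.

The evidence covers few strains, so I cannot tell you how many entries will change. Find out, and then compare your genomes.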